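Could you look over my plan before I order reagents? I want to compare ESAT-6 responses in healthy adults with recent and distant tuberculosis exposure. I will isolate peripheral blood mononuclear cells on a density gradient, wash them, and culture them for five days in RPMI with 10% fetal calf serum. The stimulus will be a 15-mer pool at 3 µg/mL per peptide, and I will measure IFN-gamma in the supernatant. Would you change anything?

Your pool suits this experiment. The setting where ESAT-6 peptides fall well short of recombinant protein is week-long culture of diluted whole blood, although labs disagree on that and you would need to check it if you moved to that assay. You are using isolated mononuclear cells, in which ESAT-6 peptides and protein give similar IFN-gamma for up to seven days. Include your normal medium-only and positive controls, harvest both groups on day 5, and compare the background-subtracted values. Go ahead and order the peptides.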